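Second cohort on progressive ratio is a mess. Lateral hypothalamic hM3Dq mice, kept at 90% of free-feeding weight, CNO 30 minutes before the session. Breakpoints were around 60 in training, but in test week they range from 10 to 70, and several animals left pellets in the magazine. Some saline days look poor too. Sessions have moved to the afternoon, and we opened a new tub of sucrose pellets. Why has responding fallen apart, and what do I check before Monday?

My best bet is that the mice are less hungry at testing, because uneaten pellets and poor saline days suggest the reward has lost value. If sessions moved but feeding didn't, they may now be working just after their ration. Check feeding times, hoarded chow and individual pre-session weights, then restore the training time and feed afterwards.

Next, suspect the pellets. Compare the labels, check for damp, and offer hungry mice 20 old or 20 new pellets for ten minutes. Rejecting only the new ones implicates the tub, so replace it. If they eat both at the old session time but neither in the afternoon, blame the schedule. Also run 20 deliveries per box to catch jams.

CNO could be adding to this, since lateral hypothalamic activation can cause gnawing, hyperactivity or aversion, depending on cell type. See whether the poor saline days followed CNO days, and watch a dosed session. If either looks suspicious, try 0.3 to 1 mg/kg with at least 48 hours between doses.

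Before Monday, run an FR5 refresher, then progressive ratio with saline injections under the original conditions. Resume counterbalanced testing once they eat their pellets and breakpoints stay within about 20% over three sessions, even if that costs a few days. I would repeat last week's tests.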